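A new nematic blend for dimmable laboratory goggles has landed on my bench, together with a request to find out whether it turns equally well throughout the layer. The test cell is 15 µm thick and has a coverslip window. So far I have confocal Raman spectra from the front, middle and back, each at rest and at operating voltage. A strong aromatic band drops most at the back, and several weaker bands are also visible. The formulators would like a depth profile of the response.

First I must find a band of this blend that ignores orientation, so that I can normalise every spectrum to it. I will rotate the laser polarisation on a uniformly aligned, untwisted sample and look for a band that stays constant while the aromatic one oscillates. The 625 cm⁻¹ band serves in 5CB, but I cannot assume that it carries over.

I need this because the voltage changes the refractive index and therefore the position and shape of the focus. The effect on the signal depends on depth, so the larger drop at the back might be mostly optical. A reference from the blend itself shares the sampled volume and tracks that change.

With polarisation along the resting alignment, I will call the aromatic intensity S and the reference N, then plot R = (S_off/N_off)/(S_on/N_on) against depth with propagated noise. The evidence for this correction comes from one material and cell design, so I will measure N_off/N_on here too. If no band passes my test, I must say that the raw ratios cannot establish uneven reorientation.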